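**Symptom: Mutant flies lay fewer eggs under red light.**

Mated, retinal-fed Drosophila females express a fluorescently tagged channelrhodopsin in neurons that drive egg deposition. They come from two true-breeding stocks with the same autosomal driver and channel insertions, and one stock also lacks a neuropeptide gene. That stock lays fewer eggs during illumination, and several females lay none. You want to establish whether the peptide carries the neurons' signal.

Most people would first test more flies, trusting the shared insertions to cancel out. More flies cannot remove a bias. Two copies of a transgene can disturb neuronal development, and a mutant may be more susceptible than its control, so miswiring would look like lost signaling. This concern comes from qualitative observations of *wzIs30* in worm HSN neurons. Your insertions may be harmless, so test them.

1. Cross males homozygous for the insertions to otherwise identical females lacking them. Both parents must be mutant for the test group, and both wild type for the controls.
2. Compare the heterozygous daughters with stock females in each background. Examine labeled cell bodies, processes and terminals, along with baseline egg retention.
3. If two copies cause abnormalities, assay heterozygotes from fresh crosses, confirming that they respond to light. If both doses look normal, keep using the stocks.

Do not simply discard egg-swollen females, because the mutation itself may cause retention. If mutant neurons remain abnormal with one copy, you cannot attribute the deficit to signaling alone.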